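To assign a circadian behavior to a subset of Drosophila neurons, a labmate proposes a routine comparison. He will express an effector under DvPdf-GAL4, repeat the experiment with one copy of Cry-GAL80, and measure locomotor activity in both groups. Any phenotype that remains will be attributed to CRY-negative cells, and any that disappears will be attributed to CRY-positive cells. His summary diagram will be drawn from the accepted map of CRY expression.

A quick reading would credit CRY-negative cells with a phenotype that might come from the PDF-positive s-LNvs. The map lists those neurons as CRY-positive, but they go on expressing under DvPdf-GAL4 with one Cry-GAL80 copy. The cells that do drop out are the fifth s-LNv and the driver's CRY-positive LNd. The escape might reflect excess GAL4 or weak GAL80 expression, but its cause is unresolved.

His diagram should come from images of his own genotype. He needs GFP and PDF staining, a driver control without GAL80, and shared acquisition settings that avoid saturation, with both cell bodies and projections scored.

For a phenotype that remains, he should try adding Pdf-GAL80, which is effective on this driver alone, and image the combination before retesting. For one that disappears, he should test Pdf-GAL80 in place of Cry-GAL80, since partial repression in PDF neurons could explain the loss. Survival with Pdf-GAL80 would then implicate the two evening cells.

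Until imaging shows their expression is gone, he should mark the PDF-positive s-LNvs as targeted.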